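Density gradients are used to purify virus shells so that their contents can be identified. Host RNA that bands with them and resists nuclease looks like cargo. However, some turns up at that position without any shells, possibly sheltered in cellular complexes, so packaging is overestimated.

Likewise, homogenising a segment of insect gut is meant to measure the enzymes acting on the food inside. It also collects enzymes from the wall, which probably never touch solid food, and can inflate that segment's importance. In both cases, being recovered together is mistaken for belonging together.

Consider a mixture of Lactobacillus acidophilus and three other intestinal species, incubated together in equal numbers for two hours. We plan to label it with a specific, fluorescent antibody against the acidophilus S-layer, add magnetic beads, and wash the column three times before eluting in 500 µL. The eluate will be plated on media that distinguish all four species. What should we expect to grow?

Identity is again being inferred from arrival in a fraction, although a separation delivers anything that travels with its target. The eluate is our gradient band, and bacteria fastened to the lactobacilli are the uninvited RNA. Expect mostly target, but quite possibly other species too, perhaps around 1% each. Calling the eluate pure would overstate the result. Unlike that RNA, these contaminants need the target to carry them, so a target-free control would miss them. Like the gut wall, they must be detached.

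Even a specific antibody captures species that adhere to its target, probably through surface proteins. To release them, wash the labelled, bead-bound cells free of any serum and give them 15 minutes at 37 °C in 0.25% trypsin-EDTA before the column. On limited evidence, fluorescence and capture persist. Plate treated and untreated eluates to see whether foreign colonies disappear while target counts hold.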